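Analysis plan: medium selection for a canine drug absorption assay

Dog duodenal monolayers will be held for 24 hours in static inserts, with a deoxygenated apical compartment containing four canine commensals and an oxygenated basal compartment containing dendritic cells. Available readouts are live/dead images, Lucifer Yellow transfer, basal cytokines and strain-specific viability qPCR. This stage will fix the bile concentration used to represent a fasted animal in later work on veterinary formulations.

Selection will rest on wells containing both bile and bacteria. Either can be destructive alone under these conditions while the pair is tolerated, so requiring separate tolerance could exclude the correct dose.

Bile salts at 0, 2, 4 and 8 mM, in a 4:1 ratio to phosphatidylcholine, will be crossed with inoculation. The reference will be hypoxic wells receiving neither. Sterile aerobic wells at 0 and 4 mM will isolate the effect of oxygen.

Permeability will be calculated as basal volume × basal concentration / (area × time × apical concentration). A combined condition will pass when permeability and dead fraction both fall within margins set from reference replicates. We will adopt the passing dose nearest our provisional fasting target of 4 mM, with no untested safety reduction, since less bile may allow overgrowth.

Damage in single-component arms will be reported but will not disqualify a dose. Cytokines will support interpretation, and qPCR will verify inoculation in damaged combined wells.

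Mutual protection has little supporting evidence and cannot be presumed in dogs. An independent run will confirm the selection for each donor.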